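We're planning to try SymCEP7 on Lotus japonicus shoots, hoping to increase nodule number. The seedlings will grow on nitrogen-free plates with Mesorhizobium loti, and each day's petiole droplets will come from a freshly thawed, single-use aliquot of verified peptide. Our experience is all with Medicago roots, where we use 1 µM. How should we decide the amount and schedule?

Many people would worry first about the stock deteriorating, which your single-use aliquots address.

The larger issue is that your experience comes from the far side of a tissue barrier. Doses learned where little gets through tend to overstate what is needed where entry is easier. In Medicago, the root endodermis holds back most of this peptide, and avoiding it is probably what makes shoot treatment so potent. If Lotus behaves similarly, your familiar concentration could make a useful treatment look inert or harmful.

On Medicago petioles, the root dose of 1 µM actually reduces and delays nodulation, 100 nM shows no effect, and 10 pM to 10 nM increases it. Lotus shoots respond positively to 10 nM, but where inhibition might begin is unknown. Find out with water and seven tenfold steps from 1 pM to 1 µM, about 24 plants apiece, counted early and at 14 days. Maintain 10 µl droplets for five days. Medicago roots need dosing 48 hours ahead, while its shoots respond at inoculation but apparently not a day afterwards, so start your Lotus no later than inoculation.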